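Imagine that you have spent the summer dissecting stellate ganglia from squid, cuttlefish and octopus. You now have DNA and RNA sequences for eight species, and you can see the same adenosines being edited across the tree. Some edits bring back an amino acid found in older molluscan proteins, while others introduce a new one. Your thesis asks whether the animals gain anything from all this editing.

Don't dismiss the first group as repairs. Ancestry tells you only that G once worked. Keep everything, and ask how many sites must prefer G if editability is useless. Multiply the strongly edited synonymous count by the recoding-to-synonymous ratio among weak sites, then subtract that from the strong recoding count. This remainder should become G at least at the synonymous background rate, and the others at the nonsynonymous rate. Significantly fewer substitutions suggest adaptation. Labs get opposing answers for unexplained reasons, so try other species sets and, separately, other rules for inferring ancestral editing.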